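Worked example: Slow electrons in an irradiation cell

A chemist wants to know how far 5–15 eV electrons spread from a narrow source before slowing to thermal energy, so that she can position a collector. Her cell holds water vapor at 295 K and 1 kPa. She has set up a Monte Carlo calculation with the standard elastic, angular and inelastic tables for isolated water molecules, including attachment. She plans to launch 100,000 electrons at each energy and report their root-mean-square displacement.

Begin by asking whether the collision data describe the medium. Thermalization distances tend to be overestimated when elastic cross sections from amorphous ice are used for liquid water, because they randomize direction too slowly. That case calls for liquid-derived mean free paths and matching angles, although laboratories report mixed results and users should check against photoinjection and radiolysis distances.

Here the cell contains vapor, and the tables describe free molecules. The data suit the medium, so the chemist should proceed as planned.

Calculate the number density from n = p/(kT), which gives about 2.5 × 10²³ m⁻³. Draw each flight length as s = −ln(u)/(nσ_total), where u is uniform between zero and one. Select the collision type in proportion to its cross section, then apply the appropriate deflection and energy loss. Continue until the electron thermalizes, attaches or reaches a wall, and tally those outcomes separately. Report √⟨r²⟩ for the thermalized electrons.

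The appropriate routine check is against electron swarm measurements in water vapor. Nanometer-scale liquid benchmarks have no bearing on this cell.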